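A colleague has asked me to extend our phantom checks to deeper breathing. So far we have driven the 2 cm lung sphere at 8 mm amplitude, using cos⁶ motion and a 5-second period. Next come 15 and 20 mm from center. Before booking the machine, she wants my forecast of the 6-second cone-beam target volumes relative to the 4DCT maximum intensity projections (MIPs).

I should forecast about 5 cc for both new settings, which is 1.2 times the resting sphere's πd³/6. That means roughly two-fifths and one-third of the respective MIPs. Scaling up from our shallow setting would mislead me, because agreement lasts to 10 mm and breaks down sharply by 15 mm. Only the exhale position then collects enough projection angles to contour, so extra travel adds almost nothing. The supporting evidence is narrow, so I'll book 60-second scans too, which should restore the missing path, and keep the MIP as our envelope.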